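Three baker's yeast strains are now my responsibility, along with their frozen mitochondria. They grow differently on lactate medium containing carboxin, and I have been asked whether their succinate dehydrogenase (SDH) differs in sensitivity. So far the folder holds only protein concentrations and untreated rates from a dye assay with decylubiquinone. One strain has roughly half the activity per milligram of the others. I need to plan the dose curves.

I must keep added quinone out of these curves by following succinate:cytochrome c reductase. Carboxin competes with decylubiquinone, so the dye assay could confuse a difference in quinone affinity with a difference in inhibitor sensitivity.

Next comes loading. IC50 depends on the activity present, so the slow strain needs about twice the protein to match the others.

I will preincubate thawed membranes with 10 mM succinate in phosphate buffer containing 0.5 mM cyanide, then with graded carboxin at fixed DMSO. Oxidized cytochrome c, at 45 µM, starts the reaction. After subtracting the malonate-insensitive slope at 550 nm, I can fit v/v0 = 1/(1 + ([I]/IC50)^h), with v0 the solvent control and h the steepness.

Each strain then gets a second curve on 20 mM glycerol-3-phosphate, which uses the same internal quinone and complex III without SDH. Only a much higher IC50 there lets me attribute the effect to SDH. If a strain has defective complex III, this coupled assay will not serve, and I will titrate defined quinone concentrations instead.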